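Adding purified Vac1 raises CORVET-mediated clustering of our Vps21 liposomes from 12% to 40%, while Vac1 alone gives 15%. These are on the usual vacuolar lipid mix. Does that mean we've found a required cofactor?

Not yet. You have evidence that Vac1 stimulates clustering under these conditions, but "required" would mean that CORVET cannot tether without it. My best bet is that Vac1 is compensating for too little PI3P. Vacuolar mixes usually contain 1 to 2 mol%, whereas yeast CORVET needs about 10 mol% to tether efficiently, so active protein can look inactive. Vac1 binds both Vps21-GTP and, through its FYVE domain, PI3P, so it could provide the missing membrane contacts.

Check your liposome-only blank too. If it is around 10%, neither protein does much alone and the combined effect is striking. If it is near zero, both work alone, and 40% is a more modest gain over the additive 27%.

The most informative next experiment is to compare your usual mix with 5 and 10 mol% PI3P, since the level needed may shift with your conditions. Add it at the expense of PC and use the full vacuolar mix with dilinoleoyl lipids, as palmitoyl-oleoyl versions or plain PC/PE can fail even with high PI3P. On each, titrate CORVET, say 0, 25, 50, 100 and 200 nM, with and without your current Vac1 concentration, keeping Vps21 density, salt and added buffer constant. If more PI3P or CORVET removes the need for Vac1, it is an enhancer. If CORVET stays at background throughout, despite being a prep known to be active, you have a case for a requirement in this assay.

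Include liposomes without Vps21 and with Vps21-GDP, because clustering that persists there points to lipid bridging or aggregation. Spin both proteins beforehand, and repeat the key comparison three times, ideally with a second Vac1 prep. If the effect holds, float the liposomes and blot for CORVET. More bound CORVET suggests recruitment, whereas unchanged binding suggests that Vac1 adds bridges or makes the complex more effective.

A requirement in cells needs separate evidence, such as loss of CORVET-dependent endosome clustering in a vac1 deletion. Sorting defects alone won't settle it, since Vac1 also works with Vps45 in fusion. For now, I'd say that "Vac1 enhances clustering of Vps21 liposomes in the presence of CORVET," and state the lipid composition.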